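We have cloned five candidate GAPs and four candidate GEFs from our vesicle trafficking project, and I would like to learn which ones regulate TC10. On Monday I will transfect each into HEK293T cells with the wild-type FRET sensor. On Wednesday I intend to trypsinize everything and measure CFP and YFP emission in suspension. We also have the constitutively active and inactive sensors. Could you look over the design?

Split the experiment in two. This sensor is nearly fully active in attached HEK293T cells and drops to baseline after trypsinization, so Wednesday's harvest would suit your GEFs while concealing your GAPs.

1. Keep the five GAP candidates attached on coated optical plates. Add p50RhoGAP and Rap1GAP1 as positive and negative controls. At 48 hours, fix in place with 3.7% formaldehyde for 15 minutes, wash, and read from below under PBS. Verify with live attached wells that fixation retains the range.
2. Trypsinize the four GEF samples as planned, and look for an increase.
3. Give each arm its own blank, sensor-only sample and both mutants. Excite at 433 nm and calculate R as blank-corrected 527 nm emission over 475 nm emission.
4. Before scoring anything, calculate (R − R_inactive)/(R_active − R_inactive) for sensor alone. Expect roughly one when attached and zero when detached. A low attached value or a failed p50RhoGAP control makes GAP negatives uninterpretable.
5. Compare candidates with their own arm's sensor-only sample over three or more independent transfections. Showing direct action will take a separate assay.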